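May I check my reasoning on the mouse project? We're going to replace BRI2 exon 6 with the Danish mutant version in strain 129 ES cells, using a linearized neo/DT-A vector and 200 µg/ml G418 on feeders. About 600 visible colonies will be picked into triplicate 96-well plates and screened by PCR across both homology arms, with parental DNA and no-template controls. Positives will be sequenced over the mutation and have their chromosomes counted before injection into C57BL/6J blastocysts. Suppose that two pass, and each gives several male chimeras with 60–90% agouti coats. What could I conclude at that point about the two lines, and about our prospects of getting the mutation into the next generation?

Imagine that these chimeras never produce a mutant pup, although every check looked good. One explanation would be a mixed colony, since PCR can detect targeted cells among untargeted neighbors, and both would make agouti fur. To defeat you, untargeted cells would have to supply nearly all the ES-derived sperm in both lines. They would generally need to be G418-resistant random integrants that grew into the same colony and then dominated it. With well-separated colonies this is uncommon, and its happening twice is unlikely. Even an equal mixture would only reduce carriers from half to about a quarter of the agouti pups.

The other explanation would be that the cells make skin but not functional sperm. Coat color reports somatic contribution, and a chromosome count misses small rearrangements and epigenetic changes. This does happen to individual clones and is the larger risk. However, counting removes the common gross aneuploidies, and several strongly chimeric males from each line are a favorable sign, assuming the usual XY 129 cells. Two independent lines give you useful protection against one failing.

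At that point you could conclude that both lines contain the correctly targeted Danish mutation, have a normal chromosome number and contribute strongly to somatic tissue. Germline transmission would not yet be shown, but it is likely from at least one line and quite possibly both. Breed several males from each line to C57BL/6J females. Agouti pups will identify ES-derived sperm, and about half of those pups should be heterozygous, so genotype them and confirm the mutation by sequencing. Only a sustained shortage of carriers among the agouti pups would give you reason to suspect a mixed clone.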